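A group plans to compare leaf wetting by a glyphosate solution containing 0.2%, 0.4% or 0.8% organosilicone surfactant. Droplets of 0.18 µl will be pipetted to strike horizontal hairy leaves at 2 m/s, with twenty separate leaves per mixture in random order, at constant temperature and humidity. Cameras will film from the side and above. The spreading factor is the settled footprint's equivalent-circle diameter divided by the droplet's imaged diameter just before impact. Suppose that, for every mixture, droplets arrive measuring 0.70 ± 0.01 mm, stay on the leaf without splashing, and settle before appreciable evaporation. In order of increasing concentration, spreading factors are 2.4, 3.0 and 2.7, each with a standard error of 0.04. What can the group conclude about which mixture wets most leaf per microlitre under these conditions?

The spreading factor is a ratio of diameters, whereas the group wants area per volume. That depends on the square of the factor divided by the starting diameter, so the ranking carries over safely if the droplets are the same size.

Surfactant could have upset this, because lowering surface tension also changes how liquid detaches from a pipette and how much stays behind. Here, though, every mixture arrives at 0.70 mm, which corresponds to 0.18 µl. The stated variation shifts area per volume by only a percent or two at a given spreading factor.

Surfactant can also change splashing, retention and drying, but the droplets stay whole, remain on the leaf and settle before appreciable evaporation. Impact drives some of the spreading, yet its speed is shared. Leaf differences and drift during the session are covered by separate leaves, random order and constant conditions. Hairs can hold liquid above the epidermis, so a footprint need not mean complete microscopic contact, but the side view should reveal gross perching and nothing given suggests it.

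The footprints work out at about 2.2, 3.5 and 2.8 square millimetres, or roughly 12, 19 and 16 square millimetres per microlitre. Even the closest spreading factors differ by about five standard errors of their difference, making chance an unlikely explanation. Nor is the decline at 0.8% a reason for suspicion, since surface tension levels off at high concentration and extra surfactant need not improve spreading.

The group can conclude that 0.4% wets the most leaf per microlitre of the three mixtures, measured as settled footprint, covering about 56% more than 0.2% and 23% more than 0.8%. I am confident in that ranking for these leaves and impact conditions, and it needs no further experiment, though it does not establish the exact best concentration or which mixture delivers most glyphosate into the plant.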